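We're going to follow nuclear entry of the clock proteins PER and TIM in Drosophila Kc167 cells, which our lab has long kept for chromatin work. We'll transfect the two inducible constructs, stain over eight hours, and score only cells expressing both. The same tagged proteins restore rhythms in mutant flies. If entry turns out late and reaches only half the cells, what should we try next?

The tags would be the usual suspects, but their performance in flies argues against rebuilding them.

I'd look at your use of a line selected for one job as though it were normal for another. Old stocks accumulate losses and additions that never reach the label, and these get read as the behaviour of your constructs. Bacillus WB800, a protein production strain, has forgotten vector sequences in its chromosome, so even untransformed cells can seem to contain a plasmid.

Your hidden feature could be something lacking. PER rides into the nucleus on TIM, which needs the host's importin α1. In S2 cells, slow, incomplete entry can reflect an apparent shortage of it that varies by subline. For Kc167 that's only a suspicion, but it could make sound proteins look defective or suggest a timer that isn't there.

So next, co-transfect a fixed amount of constitutively expressed importin α1, with empty vector in matched wells. Use the full-length protein, because removing its importin-β-binding domain impairs import despite tighter TIM binding. Include PER plus importin without TIM, which should stay cytoplasmic, and sample hourly for the first four hours. If capacity is limiting, supplemented cells should show earlier or fuller entry. In that case, keep both conditions in later comparisons, and don't report the original lag as clock timing.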